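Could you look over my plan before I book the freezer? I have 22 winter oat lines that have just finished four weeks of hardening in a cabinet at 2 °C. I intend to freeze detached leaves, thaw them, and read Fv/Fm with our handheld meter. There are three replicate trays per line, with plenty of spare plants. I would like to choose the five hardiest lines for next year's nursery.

Cabinet hardening followed by Fv/Fm is the customary screen, and its weakness is that it can misrank very hardy cereals. In winter wheat and triticale, freshly hardened leaves say little about plant survival, possibly because their thylakoids must first experience natural freezing. For those crops, I would ask for undamaged field leaves in late winter and a fuller fluorescence analysis.

Your lines are oats, though. In this less hardy crop, cabinet hardening and Fv/Fm can be enough, so book the freezer.

Take about ten healthy leaves per line from across the three trays, and bag them with ice so that freezing starts reliably. Give every bag the same slow freeze and thaw in darkness, at a temperature suited to oats. Dark-adapt the leaves for 30 minutes, calculate Fv/Fm = (Fm − Fo)/Fm, and rank the line means from highest to lowest.

Any leaf reading is indirect evidence of hardiness, so freeze some spare plants from your top five and a few low scorers, and confirm that their regrowth agrees.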